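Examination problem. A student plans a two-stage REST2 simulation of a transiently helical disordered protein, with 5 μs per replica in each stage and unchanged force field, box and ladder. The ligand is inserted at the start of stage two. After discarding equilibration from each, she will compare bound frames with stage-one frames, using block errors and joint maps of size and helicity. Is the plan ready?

Model answer. Bound and free states come from one continuing simulation, which raises the question of whether binding has filtered the reference. A ligand that captures compact shapes may leave extended ones behind. This probably explains why unbound frames can have a radius of gyration about 1 Å too large, mimicking compaction.

Such filtering needs a ligand in the box while the reference is collected. Stage one contains none, so it is already a matched apo simulation.

The plan is ready. She should subtract the stage-one mean from the bound mean, combine the errors in quadrature, and read her maps for any shift in compact helical population.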